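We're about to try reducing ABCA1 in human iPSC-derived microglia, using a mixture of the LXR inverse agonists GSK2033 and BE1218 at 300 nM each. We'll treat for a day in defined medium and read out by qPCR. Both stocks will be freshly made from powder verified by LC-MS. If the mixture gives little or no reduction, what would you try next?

Degraded compound is what people generally blame, but fresh, verified stocks make that unlikely.

I'd look at the decision to combine two ligands because they're classed together. Molecules built on one scaffold may still steer a receptor opposite ways, probably by attracting different coregulators. Mixed, they can compete and leave little net change.

BE1218 might thus mask suppression by GSK2033, and you would write off your microglia as unresponsive. In astrocytoma cells, BE1218 partially activates an ABCA1 reporter, whereas GSK2033 and another relative, SR9238, suppress it. That evidence is slim, and for microglia it's only grounds for a check.

Separate the mixture before increasing it. Titrate each component alone, plus SR9238, up to 1 µM, and monitor viability. Include vehicle and the full agonist T0901317, and convert the linear expression values to 100 × (compound − vehicle)/(T0901317 maximum − vehicle). If the components oppose each other, BE1218 should score positive and GSK2033 negative. A TR-FRET assay of SRC1 binding to LXRβ can add support, but carry forward only ligands that lower ABCA1 in the microglia themselves.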